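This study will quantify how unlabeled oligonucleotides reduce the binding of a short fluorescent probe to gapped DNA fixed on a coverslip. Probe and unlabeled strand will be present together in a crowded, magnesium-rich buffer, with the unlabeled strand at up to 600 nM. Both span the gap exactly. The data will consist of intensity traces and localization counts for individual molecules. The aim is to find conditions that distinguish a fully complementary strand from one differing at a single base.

Free complementary strand will surround the probe while it is held by only a few base pairs. Such a competitor can markedly shorten binding despite having no toehold, so a model with fixed dwell time could overstate both event length and site blocking.

Dwell time will therefore be a primary outcome. We will titrate matched and singly mismatched strands independently at 0, 100, 200, 400 and 600 nM. Each distribution will receive its own fit, with two components averaged by population where needed: τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). We will regress 1/τ on concentration and inspect the residuals before accepting a straight line.

Event frequency will be estimated separately. Faster acquisitions will test for missed events, and a closing competitor-free movie will test for site loss. We will select the concentration giving the greatest contrast in localizations per molecule, interpreted as frequency times duration.

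Because experience across laboratories is inconsistent, we will verify shortening in our own buffer and adopt pure blocking if τ does not change.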